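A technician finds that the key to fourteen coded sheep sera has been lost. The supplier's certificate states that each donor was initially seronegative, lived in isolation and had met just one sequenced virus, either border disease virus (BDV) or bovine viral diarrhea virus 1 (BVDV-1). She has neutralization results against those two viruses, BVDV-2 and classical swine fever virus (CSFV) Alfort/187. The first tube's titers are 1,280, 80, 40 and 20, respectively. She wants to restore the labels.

A hasty BDV label can be wrong when a sheep has actually met a CSFV-related ovine pestivirus, so the donors' history needs reading before their titers.

**Question 1. Under what conditions would this panel mislead?**

It could mislead with sera from sheep whose exposure was unknown. Alfort/187 represents only genotype 1 of CSFV. Antibodies to the related ovine virus can be potent against genotype 2 yet weaker against genotype 1 than against BDV. With no genotype 2 strain present, BDV may win simply because the better match was never offered. Such sera call for both genotypes, and preferably the ovine virus, in the initial run.

**Question 2. Does the technician need those additional viruses?**

She does not. The certificate limits each isolated donor to one of two sequenced viruses, and both are already in her panel. No donor could have met the ovine virus. Her task is to choose between two known exposures, which the ordinary comparison is suited to do. Additional CSFV tests would consume serum and containment time without helping that choice.

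**Question 3. How should she assign the tubes?**

First, she confirms that the four viruses were tested in parallel and that the controls were valid. Second, she checks that every titer is an endpoint, repeating at higher dilutions any serum that still neutralized in the last well. Third, she ranks the titers for each tube and divides the highest by the next highest. Fourth, she accepts the leading virus if that ratio is at least four. A smaller ratio means that the tube stays unassigned until it has been retested or traced through the supplier. Finally, she checks that every assignment is one of the two certified viruses.

For the first tube, the calculation is 1,280 ÷ 80 = 16. She labels it as BDV antiserum and treats the other thirteen by the same rule.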